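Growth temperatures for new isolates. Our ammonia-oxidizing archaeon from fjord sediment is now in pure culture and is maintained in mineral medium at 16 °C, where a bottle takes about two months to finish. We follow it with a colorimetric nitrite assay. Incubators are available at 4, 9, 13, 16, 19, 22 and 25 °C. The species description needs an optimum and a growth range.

Picking the quickest bottles from one incubation can overstate both the optimum and the upper limit. An organism like this may start well in the warmth and then lose speed with each transfer.

1. Book the incubators for at least a year. Cold bottles can take most of that time, and the coldest may not finish.
2. Inoculate triplicates at every temperature from one active culture, so that all share a history. Use 1 mM ammonium and a 20% inoculum taken at 600–700 µM nitrite. Measure nitrite on day zero, because the inoculum brings some with it.
3. Sample warm bottles about twice weekly and cold ones every two to four weeks, adjusting to catch the exponential phase.
4. Calculate each rate as the slope of ln(nitrite) against time in that phase. Note final nitrite too, since earlier, lower plateaus at higher temperatures signal inhibition.
5. Continue the apparent optimum, its neighbors and the 16 °C control for at least three passages, always at the same dilution and transfer nitrite concentration. This step matters most. Each passage permits only about 2.3 doublings, and a decline can continue past the second.
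6. Plot rate by passage. Reject temperatures where rate or final nitrite keeps falling against the control, and add passages when unsure. Fit no temperature model while rates are moving, because its parameters would move too.
7. Report the fastest stable temperature as the optimum, even if it is also the warmest stable one. List temporary activity separately so that readers do not take it for sustained growth.
8. Check small nitrite gains against uninoculated medium and evaporation, which can mimic activity. Count cells before claiming growth at either extreme.

The evidence for this decline comes from just one long-maintained strain. If our rates stay level across passages, the first result stands.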